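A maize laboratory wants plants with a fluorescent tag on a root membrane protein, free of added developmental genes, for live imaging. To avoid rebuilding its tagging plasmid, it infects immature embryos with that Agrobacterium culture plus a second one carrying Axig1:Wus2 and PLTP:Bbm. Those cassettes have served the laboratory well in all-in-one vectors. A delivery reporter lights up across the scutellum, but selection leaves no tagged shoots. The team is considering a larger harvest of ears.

**Why might cassettes that worked before fail now?**

Their job has changed. In an all-in-one vector, WUS acts within the cell that produces it, and weak Axig1 expression is enough. Now the desired plant must grow from a cell that has the tag but no Wus2 transgene. That cell depends on protein from its neighbours, which requires much stronger production. The reporter establishes delivery alone.

**What should the team do before harvesting more ears?**

It should obtain a vector with Wus2 under a strong promoter such as PLTP, since strong Bbm expression does not appear to compensate. It can start with nine parts tagging culture to one part morphogene culture, select for the tagging construct, and use PCR to retain tagged plants lacking both morphogenes.

**How can it tell whether the change worked?**

It should split embryos from the same ears between the old and new vectors, hold selection constant, and compare independent, morphogene-free events per embryo. Weak expression is the probable cause but is unproven here. The team should size later experiments from its own rate, because yields depend on genotype and construct.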